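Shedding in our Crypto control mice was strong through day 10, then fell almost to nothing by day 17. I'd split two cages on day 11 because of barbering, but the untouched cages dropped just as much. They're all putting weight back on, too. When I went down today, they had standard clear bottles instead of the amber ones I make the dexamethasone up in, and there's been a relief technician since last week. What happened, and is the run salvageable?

Most likely the relief technician replaced your dexamethasone with plain water, and the mice recovered enough immunity to control the infection. The clear bottles, weight gain and timing all fit, and the equal drop in untouched cages rules out the split. Ask today what went into those bottles, when they were changed and which cages got them, and check the room log and whether your prepared stock has been used. Light degradation of medicated water is a less likely alternative. Save some water before replacing it, so you can assay it if the records are unclear.

The run is partly salvageable. Data up to the swap, probably through day 10, should stand, so compare groups over that window and document the deviation. After that, you can't separate drug effect from immune clearance or claim cure or absence of relapse. Check the treated cages too, since they may have been switched on different days.

If the early window answers your main question, I'd finish here and collect ileum for histology or qPCR. If you need the later phase, you can restart dexamethasone at the original concentration in all groups, with the vet's agreement, and sample every two or three days for seven to ten days. Residual infection often rebounds, but unevenly, so treat this as an exploratory relapse experiment. If controls don't rebound consistently, or you need a definitive late endpoint, repeat with fresh mice, since these now have some immunity and are poor candidates for reinoculation. Should it turn out that they had medicated water throughout, check the stock and dilution before repeating.

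For the next run, label both bottles and cage cards "Medicated water, do not replace" with your phone number, leave filled amber spares, and put a signed bottle change sheet in the handover notes. Treat unexpected weight gain as a prompt to check the water that day, as it can warn you before the counts come back.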